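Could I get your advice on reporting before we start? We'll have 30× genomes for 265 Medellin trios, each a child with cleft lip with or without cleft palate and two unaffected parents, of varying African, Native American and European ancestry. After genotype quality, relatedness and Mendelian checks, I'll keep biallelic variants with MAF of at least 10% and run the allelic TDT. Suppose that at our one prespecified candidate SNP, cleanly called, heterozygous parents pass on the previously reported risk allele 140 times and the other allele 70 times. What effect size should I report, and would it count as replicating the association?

On its face, this is a clear replication. You have 210 informative transmissions and would expect 105 of each allele under the null. The risk allele is transmitted 66.7% of the time, giving a transmission odds ratio of 140/70, or 2.0. The standard error of its logarithm is the square root of (1/140 + 1/70), about 0.146, so the 95% confidence interval is roughly 1.5 to 2.7. The TDT chi-square is 70²/210, or 23.3, which gives p of about 1.4 × 10⁻⁶.

With such mixed ancestry, I do ask whether the allele could simply mark an ancestral group in which clefting is more common. That could mislead a case-control study, where cases and controls may come from different backgrounds. Here, though, each transmitted allele is compared with the untransmitted allele of the same parent. A heterozygous parent passes on either with equal probability, whatever their ancestry. Subgroups affect how many parents are heterozygous, and hence your power, but they cannot turn 50:50 into 67:33. Recent admixture can extend the stretch of chromosome over which a signal appears, but that still requires linkage to a real risk locus. You need no ancestry adjustment for this test.

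Because the SNP was your one prespecified candidate, the relevant threshold is 0.05, and you do not need genome-wide significance. You pass that threshold comfortably, with the same allele acting in the previously reported direction.

So yes, it would count as replication. Report 140 transmissions against 70 non-transmissions, with an odds ratio of 2.0 (95% CI 1.5 to 2.7, p ≈ 1.4 × 10⁻⁶), which estimates the relative risk per allele copy under a multiplicative model.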